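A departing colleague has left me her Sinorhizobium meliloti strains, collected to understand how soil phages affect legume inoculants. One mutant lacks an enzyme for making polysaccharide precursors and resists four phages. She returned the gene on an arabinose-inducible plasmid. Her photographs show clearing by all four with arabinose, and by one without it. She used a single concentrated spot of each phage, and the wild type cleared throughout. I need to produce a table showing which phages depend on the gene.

The strain I most need is the mutant carrying empty vector, grown on arabinose. Her comparison changed the available sugar along with expression, and a sugar can reverse a metabolic defect by itself. The wild type cannot expose that, since it is always sensitive. Finding no bypass on a pathway map would not settle it. Nor would finding no recovery of bulk polysaccharide, because plaques may need very little receptor.

First, I will prepare lawns of wild type, empty-vector mutant and complemented mutant side by side, each with and without her arabinose concentration.

Second, I will plate tenfold dilutions of all four phages, since even phages using the same polymer can behave differently. Efficiency of plating is the titer on the test strain divided by the wild-type titer on the same medium.

Third, I will read the empty-vector mutant on arabinose before anything else. If it stays resistant while the complemented strain is sensitive, the gene gets the credit. If it recovers partly, the gene gets only the additional gain. If both are equally sensitive, I must repeat with the native promoter or a non-sugar inducer.

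Fourth, I will revisit the phage that cleared without induction. Promoter leakage could explain it, and that rescue supports complementation provided the empty vector gives none.

Fifth, I will test the plain mutant on galactose and other sugars. Any glucose used for repression goes on the control plates too, because it can also change infection. Rescue by a sugar would mean that resistance depends on the medium, and the deletion would still matter.

The evidence for inducer rescue is qualitative and comes from another species, so my plates must decide whether it applies here. For now, the table will say that susceptibility returned in the plasmid-carrying mutant, with an inducer effect not yet excluded.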